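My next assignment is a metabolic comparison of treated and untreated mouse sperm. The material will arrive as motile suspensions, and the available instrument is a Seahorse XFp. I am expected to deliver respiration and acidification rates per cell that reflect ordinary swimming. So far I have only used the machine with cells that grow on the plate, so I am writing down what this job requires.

What matters is how many sperm the sensor actually sees. With even dispersion, its 2 µl chamber captures a hundredth of a 200 µl well. I can therefore leave them unattached, provided I supply around 8 × 10⁶ per well. Each mixing step should reoxygenate even this dense suspension, and I will make sure the oxygen trace returns to baseline.

A well-mixed count at the end gives me the denominator: rate per sperm = measured rate / (sperm per µl × 2 µl). My usual whole-well normalization would report only about 1% of the true value.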